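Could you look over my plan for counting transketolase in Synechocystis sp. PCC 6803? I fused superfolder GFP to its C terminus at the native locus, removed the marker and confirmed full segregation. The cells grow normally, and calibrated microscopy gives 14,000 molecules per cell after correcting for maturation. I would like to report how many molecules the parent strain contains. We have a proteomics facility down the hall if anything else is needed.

Your 14,000 describes the tagged strain, and tagging can lower a protein's abundance even with its regulatory sequences intact. In Synechococcus elongatus with C-terminal mNeonGreen-3xFLAG, the working expectation is to lose about half, even for Calvin cycle enzymes. That figure rests on little evidence, and your organism and tag both differ, so measure your own factor.

1. Grow tagged and parent cells side by side, with about four cultures of each.
2. Analyze whole-cell lysates by mass spectrometry, using native transketolase peptides present in both forms.
3. Normalize to the bulk proteome. Avoid binding partners as references, since they can fall along with a tagged protein.
4. Calculate r as tagged abundance divided by parent abundance, and report 14,000/r. A ratio of 0.5 would mean 28,000 copies, while a ratio of 1 would leave your number unchanged.
5. Run a western blot for free GFP, which would inflate the starting count.

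Better microscope calibration cannot replace this comparison, because it only improves your count of the molecules that the tagged cells contain.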